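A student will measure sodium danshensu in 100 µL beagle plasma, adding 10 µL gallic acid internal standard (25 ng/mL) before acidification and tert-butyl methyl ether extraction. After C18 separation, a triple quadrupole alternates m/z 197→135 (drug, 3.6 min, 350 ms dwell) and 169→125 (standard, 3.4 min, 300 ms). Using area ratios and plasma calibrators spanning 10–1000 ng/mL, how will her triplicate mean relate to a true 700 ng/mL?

A triple quadrupole watches one transition at a time, and each peak is reconstructed from repeated readings. Dividing the drug's area by the standard's corrects for shared handling losses, while plasma calibrators account for differences in recovery and response. The long dwell times might seem to sample the peaks too sparsely, but one cycle takes only about 0.65 seconds. A conventional C18 peak, roughly 10–20 seconds wide, therefore receives about 15–30 readings, enough for reliable integration. Since 700 ng/mL also lies within the calibrated range, her triplicate mean should be close to 700 ng/mL, probably within several percent and inside the usual 15% acceptance limit.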